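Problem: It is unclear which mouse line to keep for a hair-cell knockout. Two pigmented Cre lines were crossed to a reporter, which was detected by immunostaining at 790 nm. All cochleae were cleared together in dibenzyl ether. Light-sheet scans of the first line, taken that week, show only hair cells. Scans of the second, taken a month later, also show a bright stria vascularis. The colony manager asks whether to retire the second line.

Likely cause: The extra month could explain the apparent off-target expression. Dibenzyl ether exposure exceeding one to two weeks produces antibody-independent strial fluorescence, chiefly at 790 nm but also at 647 nm. It may be stronger than the reporter stain. Bright hair cells prove only that the dye survived.

Remedy: Keep both lines for now. Subtracting the surrounding tissue's intensity cannot rescue these scans, because the excess is local. Stain new cochleae from each line, avoiding rocking at every stage so that the organ of Corti stays whole. Clear only what the next appointment can accommodate, starting about three days before, and image during the first week in solvent. Where delays are unavoidable, substitute ethyl cinnamate directly after ethanol dehydration, having established that its residual pigment would not conceal strial labelling.

Confirmation: Include ears with the primary antibody omitted, and follow each region's brightness over time in each channel, since onset is only loosely established. A brightening control stria indicates artefact. Reject the line for strial expression only if promptly imaged ears exceed their matched controls.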